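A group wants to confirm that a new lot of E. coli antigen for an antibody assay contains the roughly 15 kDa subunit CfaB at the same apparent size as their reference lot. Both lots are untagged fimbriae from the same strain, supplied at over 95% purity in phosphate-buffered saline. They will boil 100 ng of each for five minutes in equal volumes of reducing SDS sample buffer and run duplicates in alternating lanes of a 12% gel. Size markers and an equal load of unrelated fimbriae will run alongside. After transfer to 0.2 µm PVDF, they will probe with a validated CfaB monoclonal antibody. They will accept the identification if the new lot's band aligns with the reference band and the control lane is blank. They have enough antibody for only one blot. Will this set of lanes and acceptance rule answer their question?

A band on this blot will mark where the monoclonal antibody has bound, so the identification rests on whether anything besides CfaB could attract it at that position. The antibody is validated, both lots are highly purified, and 100 ng of material contains less than 5 ng of contaminants. General sticking to fimbrial protein, by either the primary or the detection antibody, should also appear in the equally loaded control lane. A failed transfer or inactive antibody would leave that lane blank too, but could not cause a false acceptance, because the rule requires visible bands from both lots.

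Migration can vary for reasons unrelated to subunit size, although there is little opportunity here. Neither protein carries a tag, both come from the same strain, and their buffer and load are matched. Boiling in reducing SDS buffer should dissociate both into monomers. Duplicates in alternating lanes would expose a tilted or curved run, and slight spillover from the reference would hardly give comparably strong bands in both lanes of the new lot.

The small size of CfaB deserves a thought, because proteins travelling with the dye front align whatever their mass. A 15 kDa protein runs low on a 12% gel but normally within its resolving range, and the markers will show the separation achieved. The 0.2 µm membrane is well suited to retaining it. A difference of a few residues could go unnoticed, whereas substantial clipping should shift the band or remove it. That is adequate for a claim about apparent size.

The blot will not establish that the new lot is folded correctly or performs equally in the antibody assay, but the group has asked neither question. Having antibody for only one attempt is also acceptable, since the positive reference, negative control and duplicates all share that membrane and its treatment.

No likely route to a mistaken identification remains. The lanes and acceptance rule can answer the question with good confidence, and the group should run the blot as designed.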